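How can a cell display a marker that it never made? Natural killer cells cultured with activated T cells collect CD3 from them by contact, so a cytometer's usual gate misclassifies them as T cells. Markers that change hands make unreliable proof of identity.

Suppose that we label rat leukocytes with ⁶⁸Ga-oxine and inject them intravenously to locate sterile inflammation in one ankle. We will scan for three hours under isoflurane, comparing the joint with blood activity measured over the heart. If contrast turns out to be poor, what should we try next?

This plan also equates a movable marker with its first owner, so anything else carrying it will be miscounted.

| Culture | Rat |
|---|---|
| T cell | Labeled leukocyte |
| CD3 | Gallium |
| Natural killer cell | Plasma and bone |

Gallium released from damaged cells may raise the background, making real recruitment look weak. In rats, treat this as a suspicion, and check by counting plasma separately from blood cells.

No gate can exclude loose metal from PET, and controls merely reveal it, so try chelation. In mice, deferoxamine suits ⁸⁹Zr, but deferiprone works better for ⁶⁸Ga, at 26 mg/kg by gavage 30 minutes before the cells. Pilot a rat dose against unchelated animals, and confirm that live leukocytes retain their label in the drug. Background should fall while cell-bound ankle signal remains.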